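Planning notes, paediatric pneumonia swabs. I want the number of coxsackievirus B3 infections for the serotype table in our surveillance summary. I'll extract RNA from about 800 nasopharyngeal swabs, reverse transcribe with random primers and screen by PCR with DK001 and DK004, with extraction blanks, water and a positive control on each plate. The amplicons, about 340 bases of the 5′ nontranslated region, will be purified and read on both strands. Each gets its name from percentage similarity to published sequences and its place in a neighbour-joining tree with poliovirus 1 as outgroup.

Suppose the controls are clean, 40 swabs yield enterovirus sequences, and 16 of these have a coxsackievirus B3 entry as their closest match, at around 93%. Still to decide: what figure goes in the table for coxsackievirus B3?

I need to ask what a match to a coxsackievirus B3 entry means. That reference owes its name to its capsid, whereas I am comparing its 5′ nontranslated region. The name transfers only if the two regions stay linked, and among species B enteroviruses recombination frequently separates them. My swabs could carry echoviruses or other coxsackieviruses with a B3-like nontranslated region.

Is 93% close enough to overcome that? It means about 24 differences in 340 bases, well within the range between different serotypes in this conserved region. The problem could therefore affect most or all of the 16. The tree uses the same sequence, so it gives no independent confirmation, and clean controls do not validate the names.

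Nor can I expect errors to cancel. Real B3 infections may sit among the other 24, and closest matches depend on which strains happen to have been deposited. Sixteen is neither a minimum nor a maximum.

I would enter coxsackievirus B3 as “not determined” and report 40 enterovirus-positive swabs out of about 800, untyped. To obtain a figure, I would sequence VP1 from all 40, counting those with at least 75% nucleotide identity to B3 and clearly lower identity to other types, and listing failures as untyped.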